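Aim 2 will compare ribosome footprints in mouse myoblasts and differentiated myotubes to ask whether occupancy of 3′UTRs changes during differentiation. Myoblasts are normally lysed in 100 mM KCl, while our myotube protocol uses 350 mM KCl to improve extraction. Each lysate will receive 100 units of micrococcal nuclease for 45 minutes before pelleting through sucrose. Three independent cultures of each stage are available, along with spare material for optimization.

Both stages will be extracted and digested at 350 mM KCl. Keeping separate buffers could create a false increase in myotubes. Although high salt sounds like a stringent wash, 3′UTR footprints persist in it, and their main vulnerability is the nuclease. Their share tends to be greater at 350 than at 100 mM and to decline as digestion proceeds.

Because laboratories have not consistently found this, we will first verify it by running an enzyme series on spare lysate at both concentrations. We will then select a mild dose for each stage that gives comparable sucrose gradient profiles, footprint lengths and proportions of 18S rRNA reads. Magnesium and calcium will each be 5 mM, and detergents will be identical.

The endpoint is the number of 3′UTR reads divided by total mRNA reads. Genes with at least 100 reads will be assessed against the fraction of transcript length occupied by their 3′UTR, since length alone can explain much of the variation. Differences remaining at matched digestion will be reported as ribosome-associated signal, without claiming translation.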